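A marker is known to be exclusive only among the things on which it was tested. Elsewhere it may gather several populations under one name.

In Listeria typing, a particular set of PCR bands normally indicates serotype 1/2b. Certain strains of other serotypes, having lost or acquired marker genes, yield the same set, so the 1/2b tally comes out too high.

In healthy LysM-EGFP mice, neutrophils glow more brightly than monocytes, another immune cell. During established Listeria infection of the spleen, the two largely overlap, possibly through changes in activation or maturity. The old brightness threshold then mixes them.

Both errors remain invisible until an unrelated identifier is used.

**Worked case**

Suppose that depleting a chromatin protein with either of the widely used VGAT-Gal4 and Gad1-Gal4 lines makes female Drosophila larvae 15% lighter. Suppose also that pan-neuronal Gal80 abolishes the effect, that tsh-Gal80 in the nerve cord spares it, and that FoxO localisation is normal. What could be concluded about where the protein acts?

Driver expression corresponds to the bands or the brightness, and "GABAergic" to the inferred identity. In larvae these lines mark different, incompletely GABA-positive populations. The counterpart of the mistyped strains is the cluster of growth-regulating insulin-producing cells (IPCs), present in VGAT-Gal4 but absent from Gad1-Gal4. Being brain neurons, they fit both Gal80 results.

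The evidence thus supports brain neurons, possibly different ones for each driver. Normal FoxO leaves IPCs in contention. Stain reporter brains for Ilp2 and GABA, and deplete the protein with Ilp2-Gal4. Then shield IPCs from the VGAT-Gal4 knockdown using Ilp2-LexA and LexAop-Gal80. Full rescue would implicate IPCs, and partial rescue would suggest additional sites. Confirm that the protein returns, because protection can be incomplete in about a fifth of larvae.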